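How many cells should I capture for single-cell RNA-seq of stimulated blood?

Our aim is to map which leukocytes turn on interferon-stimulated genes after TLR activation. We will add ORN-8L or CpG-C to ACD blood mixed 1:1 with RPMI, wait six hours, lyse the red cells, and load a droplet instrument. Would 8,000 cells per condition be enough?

Your reads will reflect what cells experienced in whole blood, whichever instrument captures them. There, these two oligonucleotides tend to trigger IL-1/NF-κB genes with little of the interferon seen in PBMCs, so extra cells are unlikely to help. For your map, use the small molecule R837 or R848, accepting added inflammation with R848, or stimulate PBMCs if you need TLR9. Experience varies among labs, so check before sequencing. Titrate both oligonucleotides in same-donor blood and PBMCs, include R848 and IFN-α controls, and measure IL1B, IL6, IFIT1, and MX1 by qPCR.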